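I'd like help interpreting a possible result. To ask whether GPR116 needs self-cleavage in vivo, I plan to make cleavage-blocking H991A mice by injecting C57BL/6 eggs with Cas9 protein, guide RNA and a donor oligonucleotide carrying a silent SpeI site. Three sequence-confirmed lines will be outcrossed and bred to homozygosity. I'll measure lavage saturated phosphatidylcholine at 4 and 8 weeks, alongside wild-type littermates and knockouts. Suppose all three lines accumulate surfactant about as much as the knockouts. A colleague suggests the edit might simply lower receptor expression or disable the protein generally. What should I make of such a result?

Let's draw the chain we are testing. Self-cleavage frees the end of the tethered agonist, the agonist activates GPR116, and signalling restrains surfactant accumulation. H991A removes the histidine that promotes cleavage, so if that chain is right, we expect a knockout-like lung.

Now let's put your colleague's branch beside it. A receptor that is absent or misfolded would give the same lavage result, and three lines cannot exclude that, because they share the substitution. How large would the defect need to be? One working allele is broadly sufficient for surfactant control, so a modest reduction would not do. We would need to lose most functional receptor. Yet we have changed one extracellular residue, leaving the promoter, agonist sequence and transmembrane core intact. Some mutations near the cleavage site do impair trafficking, but cleavage is not generally required for adhesion receptors to reach the surface, and this type of substitution commonly preserves delivery. The silent SpeI site could disturb splicing, but near-complete loss of normal transcript is also unlikely. So we have a real alternative, though the less probable one.

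What about unrelated Cas9 damage? We would need it to produce the same specific phenotype in three sequence-confirmed, outcrossed lines and to track with genotype against littermates. We can reasonably dismiss that.

I would therefore read the result as good evidence that GPR116 needs self-cleavage to control surfactant in vivo, most likely to make its tethered agonist available. To answer your colleague directly, we would check for normal lung transcript, uncleaved protein at the surface of alveolar type II cells, and a response to synthetic agonist peptide, which bypasses cleavage. I expect those checks to show a receptor that is present and able to signal, and only a severe deficit would overturn the interpretation.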